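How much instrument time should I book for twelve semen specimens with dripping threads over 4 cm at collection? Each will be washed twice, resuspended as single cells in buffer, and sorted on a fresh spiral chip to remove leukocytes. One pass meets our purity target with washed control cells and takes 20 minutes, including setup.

Cleaning between donors often dominates such schedules, but fresh chips spare you that.

The detail that could lengthen the booking is the thick starting material, since remnants of a gel may travel with a sample and disturb where particles settle in a channel. In unwashed viscous semen, leukocyte-sized particles can follow the sperm despite 50-fold dilution, probably because gel displaces them, and a pass or two goes on conditioning the fluid.

That requires the seminal material to enter the chip. Your washes remove it, so the thread length at collection no longer describes what you load, and your washed controls are the right guide. Schedule one pass per specimen with your usual purity count, and book four hours for the twelve.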